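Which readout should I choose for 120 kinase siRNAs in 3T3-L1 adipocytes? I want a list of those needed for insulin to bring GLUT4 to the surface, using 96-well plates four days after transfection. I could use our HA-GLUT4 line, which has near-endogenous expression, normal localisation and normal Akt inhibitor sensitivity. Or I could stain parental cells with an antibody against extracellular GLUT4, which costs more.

Best answer: Your first option measures a substitute, and its credentials come from tests unlike the one you intend. A substitute can match the original in every respect examined and still differ under a new challenge, because those tests never probed it.

Here the tests cover abundance, position and a fast-acting drug, while the challenge is days of gene depletion. A tagged GLUT4 line can pass all three and largely miss knockdowns that alter endogenous GLUT4. The evidence comes from one construct and the reason is unknown, but the likely error is a list with real regulators missing.

So pay for the antibody. Stimulate parental cells for 20 minutes with 0, 1 and 100 nM insulin in bicarbonate-buffered medium. Stain with LM048 while they are live, cold and without glucose, then fix. Look for roughly a fivefold insulin response, and confirm that GLUT4 knockdown reduces staining.

If cost forces you onto the reporter, first knock down about ten regulators in both lines, staining surface transferrin receptor as a second endogenous cargo. Divide each signal by its non-targeting control and regress reporter responses on parental ones. You need a slope near one, with scatter no greater than replicate noise. Even then, retest important negatives in parental cells.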